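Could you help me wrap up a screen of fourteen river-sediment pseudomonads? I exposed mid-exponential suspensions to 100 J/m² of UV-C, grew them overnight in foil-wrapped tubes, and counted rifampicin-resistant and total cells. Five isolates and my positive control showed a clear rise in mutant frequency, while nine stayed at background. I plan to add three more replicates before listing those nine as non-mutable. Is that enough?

Spend those cultures on lower doses. Your exposure may have killed the cells that would have become mutants, with regrowth disguising the loss. More replicates would repeat that bias, and your control may simply tolerate UV better.

1. Divide independent cultures among 0, 2, 5, 10, 20 and 100 J/m², matching medium, density and liquid depth. Include controls with and without the error-prone polymerase Pol V.
2. Plate from those suspensions immediately to measure survival.
3. Regrow in darkness and calculate resistant cells divided by viable cells.
4. For each dose, divide the median frequency by the unirradiated median. Use a rank-based test corrected for multiple comparisons.
5. Go lower if 2 J/m² responds most strongly or still kills heavily. If nothing dies at any dose, check the lamp and shielding.

These doses rest on evidence from few strains, so let your survival counts guide adjustments. Your five positives stand. List the other nine as "inconclusive; lower doses not tested", and use "not detected" only if they remain negative in a series that includes low doses with good survival.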